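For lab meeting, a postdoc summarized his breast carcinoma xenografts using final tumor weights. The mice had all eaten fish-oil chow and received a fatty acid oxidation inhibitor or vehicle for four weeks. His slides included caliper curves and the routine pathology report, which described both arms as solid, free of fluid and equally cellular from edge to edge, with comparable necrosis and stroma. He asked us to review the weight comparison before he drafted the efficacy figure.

Compare the final weights between arms as planned, with each mouse contributing one value. Take logarithms, calculate the difference between the treated and vehicle means, and obtain a Welch confidence interval. Back-transform both to give a ratio of geometric mean weights with its uncertainty. Percentage reduction is 100 × (1 − ratio).

Weight would be doubtful if treated tumors had exchanged cancer cells for fluid, necrosis or connective tissue, as can happen when lipid metabolism is inhibited on a fish-oil diet. Equal masses could then contain quite different amounts of living cancer. The pathology report settles that question here, because the two arms have the same makeup throughout. A lighter tumor in this experiment contains correspondingly less cancer.

The figure should display every animal's weight and the estimated ratio, with the caliper curves beside it to show the time course. Its legend should give the treatment duration and account for any exclusions. He can interpret the comparison in the ordinary way and draft the figure from his existing data.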